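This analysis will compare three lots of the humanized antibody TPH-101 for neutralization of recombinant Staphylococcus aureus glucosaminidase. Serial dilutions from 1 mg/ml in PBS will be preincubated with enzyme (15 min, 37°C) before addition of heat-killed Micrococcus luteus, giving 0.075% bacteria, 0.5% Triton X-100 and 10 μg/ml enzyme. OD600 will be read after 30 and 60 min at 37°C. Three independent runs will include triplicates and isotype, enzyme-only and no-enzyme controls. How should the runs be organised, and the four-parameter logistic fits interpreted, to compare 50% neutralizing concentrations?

I first ask whether anything besides the enzyme could clear the bacteria. Purified antibody in PBS should bring no lytic activity, antibodies generally tolerate this much Triton, and the isotype and no-enzyme controls cover nonspecific effects.

Next I consider stoichiometry. Enzyme at 10 μg/ml is roughly 0.2 μM, so occupying half of it takes roughly 7 μg/ml of bivalent IgG. If binding is tight, the midpoint will mainly reflect active antibody concentration and could miss modest affinity differences. That still suits a lot comparison, provided the enzyme input is constant.

I also wonder about substrate exhaustion, since enzyme-only wells that have finished clearing would shift the apparent midpoint upwards. Comparing the two readings should reveal this, and I would make 30 minutes primary provided clearing is still progressing then.

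I would go ahead, placing all three lots and the controls on each plate, with fresh dilutions, rotated positions, one enzyme batch and a well-mixed bacterial suspension. Twofold steps should span both plateaus, expressed as final concentrations. I would scale enzyme-only wells to 0% and no-enzyme wells to 100%, then fit each run against log concentration. If slopes and plateaus agree, I would share them and calculate midpoint ratios to a reference lot within each run, reporting geometric means and confidence intervals across the three runs against preset equivalence limits. A lower midpoint means greater potency under these conditions, whereas differing slopes or plateaus mean that one ratio cannot describe the difference.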